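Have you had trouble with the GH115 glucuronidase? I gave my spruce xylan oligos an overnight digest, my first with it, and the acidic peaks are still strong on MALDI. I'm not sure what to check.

Strong acidic peaks don't necessarily mean the digest failed. MALDI is poorly quantitative, and acidic and neutral oligos ionise differently, so a modest remainder can look impressive. Spruce xylan is normally a reasonable GH115 substrate.

First compare the digest with a no-enzyme control in positive mode, since negative mode largely misses the neutral products. Removing one methylglucuronic acid lowers the mass by 190 Da, so look for growth in the corresponding neutral peaks. For example, sodiated xylotetraose carrying one goes from m/z 759 to 569. Acidic oligos often have a sodium salt satellite 22 Da higher, which helps identify them. Adding equal amounts of maltopentaose to both samples after stopping the reaction makes the comparison fairer.

If conversion really is poor, I'd check these in order.

- The pH may be wrong. Measure it in the reaction itself, especially after alkaline extraction. Fungal GH115s generally prefer mildly acidic conditions and many bacterial ones work nearer neutral, so use 50 mM buffer at your enzyme's recommended pH and temperature.
- The enzyme may be weak or underdosed. Try a fresh aliquot at five to ten times the dose, with about 1 mg/mL substrate.
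- Some structures may resist. Spruce xylan has closely spaced glucuronic acids and nearby arabinose, and GH115s differ in their tolerance of crowding. Suspect this if some peaks vanish while others persist, and try adding a GH51 arabinofuranosidase or using another GH115. GH51 is a safer choice than GH62, which can itself be blocked by glucuronic acid on the xylose next to the arabinose. This may not hold for your enzymes or for spruce, so check on an aliquot that the stubborn peaks lose 132 Da per arabinose, then repeat the GH115.

To separate these in one night, digest beechwood xylan oligos, your sample and a mixture of both, each with a no-enzyme control. If beechwood alone fails, suspect the enzyme or buffer. If it works alone but not in the mixture, desalt your sample. If it works in both, the spruce structures are the likely limit.

Should MALDI remain ambiguous, measure released acid by HPAEC-PAD or a uronate dehydrogenase assay. If you simply need the acid removed, GH10 xylanase followed by GH67 is a good fallback, since GH10 leaves it on the nonreducing terminal xylose, where GH67 acts.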